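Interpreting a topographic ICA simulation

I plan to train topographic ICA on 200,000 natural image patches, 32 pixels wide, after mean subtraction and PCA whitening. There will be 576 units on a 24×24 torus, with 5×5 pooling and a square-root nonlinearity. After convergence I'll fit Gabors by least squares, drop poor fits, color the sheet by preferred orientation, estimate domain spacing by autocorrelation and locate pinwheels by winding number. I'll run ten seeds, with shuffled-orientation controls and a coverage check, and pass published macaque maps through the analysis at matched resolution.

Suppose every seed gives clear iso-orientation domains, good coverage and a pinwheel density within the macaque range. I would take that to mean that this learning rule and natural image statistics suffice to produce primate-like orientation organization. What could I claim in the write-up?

The sufficiency claim depends on whether a sheet quite unlike macaque cortex could pass all these tests. Dropping poor Gabor fits could create false pinwheels around gaps, but that is a small worry if domains are clear and exclusions sparse. The small sheet holds few domains, making density imprecise, although ten seeds and resolution-matched macaque maps help.

A more serious problem is that overlapping 5×5 pools encourage neighbors to resemble each other, and almost any smooth, irregular orientation field contains pinwheels. Random fields with a reasonably narrow band of spatial frequencies give roughly three per squared domain spacing, about the macaque value. Shuffling destroys smoothness, so beating that control establishes local order but says little about whether the order is specifically primate-like.

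The largest gap is that coloring by orientation hides where each filter sits in the image. In macaque V1, orientation cycles locally while receptive field position advances smoothly, so each visual location is served by all orientations in neighboring columns. Topographic ICA groups filters with correlated energies, letting position, frequency and orientation compete for two sheet dimensions. A domain could therefore contain collinear filters strung across the patch, with other orientations for those locations lying far away on the sheet. A torus also cannot map onto a flat patch without folds or breaks. Coverage could still look good, because having every orientation at every image location does not make those units neighbors. I think patchy retinotopy is likely here.

I would add one analysis, using your fitted Gabor centers to map retinotopy and measure how far receptive fields move, relative to their width, per orientation cycle. I would also narrow the claim to say that this rule, with the imposed pooling and natural images, produces orientation domains with a pinwheel density compatible with macaque values. I am fairly confident that the broader wording risks overstating the result, since your present measures could pass without orientation being nested within an orderly visual map.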